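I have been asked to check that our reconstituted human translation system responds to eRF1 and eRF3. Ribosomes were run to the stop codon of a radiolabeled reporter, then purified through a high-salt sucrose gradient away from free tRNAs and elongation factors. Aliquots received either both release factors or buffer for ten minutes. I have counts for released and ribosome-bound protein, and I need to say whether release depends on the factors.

I would normally compare output with and without the factors, though that can mislead in hours-long translation reactions. There, mismatched tRNAs apparently read through the stop, leaving reporter activity high, and I would need to look for longer, RNase-resistant products on a gel. Labs differ on this, so it needs checking in each such mixture.

My complexes went through a gradient, however. Without free tRNAs or elongation factors, nothing can extend the chain. I will divide released counts by total counts, subtract the buffer value, and report the difference as factor-dependent release.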